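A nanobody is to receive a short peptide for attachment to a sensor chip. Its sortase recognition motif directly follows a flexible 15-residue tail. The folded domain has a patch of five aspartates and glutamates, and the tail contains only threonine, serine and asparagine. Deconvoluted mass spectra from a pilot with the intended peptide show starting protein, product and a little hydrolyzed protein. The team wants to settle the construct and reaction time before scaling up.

Product appears only after sortase engages its motif, so anything impeding that engagement leaves more starting protein. Acidic clusters within about five residues before the motif can slow ligation despite flexibility, and then a glycine spacer helps. Here the acidic patch lies on the folded domain, while the residues preceding the motif are neutral. Keep the existing construct.

Each peak area roughly tracks one form's abundance, so conversion equals product area divided by the total for product, starting protein and hydrolyzed protein. Scale up using the time at which product plateaus.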